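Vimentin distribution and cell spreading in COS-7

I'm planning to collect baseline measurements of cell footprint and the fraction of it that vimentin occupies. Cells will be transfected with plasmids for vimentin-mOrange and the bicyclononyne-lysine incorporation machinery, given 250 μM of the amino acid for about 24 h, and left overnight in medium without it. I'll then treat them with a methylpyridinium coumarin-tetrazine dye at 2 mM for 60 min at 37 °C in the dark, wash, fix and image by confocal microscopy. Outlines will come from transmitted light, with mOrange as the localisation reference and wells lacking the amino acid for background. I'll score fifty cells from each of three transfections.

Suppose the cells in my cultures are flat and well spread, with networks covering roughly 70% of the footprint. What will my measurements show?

The dye concentration stands out: 2 mM is roughly a thousand times the low micromolar levels normally used for live-cell tetrazine labelling. Could the cells tolerate that for an hour? It is unlikely. A membrane-permeant cation of this kind accumulates in mitochondria, and at millimolar levels it can be expected to depolarize them and disturb other membranes. If your stock is 10 to 20 mM in DMSO, you would also be adding 10 to 20% solvent, which is damaging by itself.

Your measurements will therefore probably describe injured cells. Expect retracted or rounded outlines, blebbing, vimentin collapsed around the nucleus and some cells lost during washing. Footprints will be too small, and the occupied fraction could fall as the network collapses or rise as the edge retracts around it. Even a value near 70% would not be a trustworthy baseline. Heavy nonspecific staining will also obscure the filaments in the dye channel.

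Your controls will not correct this, because mOrange reports the same damaged network and the wells lacking the amino acid receive the same dye. Fixation simply preserves the injury.

Check whether 2 mM was meant to be 2 μM. Titrate around 0.5 to 5 μM, keep DMSO below about 0.5%, and compare footprint and mOrange distribution with transfected wells given no dye. Once those agree, you should recover well-spread cells with roughly 70% coverage.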